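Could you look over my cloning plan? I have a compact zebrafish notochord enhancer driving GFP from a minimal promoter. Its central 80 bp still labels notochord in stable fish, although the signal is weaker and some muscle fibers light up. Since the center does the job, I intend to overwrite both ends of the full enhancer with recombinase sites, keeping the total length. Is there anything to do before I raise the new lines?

Yes, test the overwritten enhancer first, because it could give no expression at all. A center that functions with its ends removed can fail with its ends replaced, since its neighboring bases and spacing differ. The muscle signal already tells you that trimming changed the regulation.

Keep your shortest notochord-specific fragment as the benchmark. Build three versions with your intended replacements, at the upstream end, the downstream end, and both. Build the three matching deletions too. Include an independent transgenesis marker so that you can recognize a dark embryo as a carrier, and record notochord and muscle signal separately.

If a replacement is silent, repeat it with a different sequence of the same length, and try native fragments with partly shortened ends. Silence from either end alone, with both sequences, makes an accidental repressor site an unlikely explanation. Confirm it in offspring of several founders alongside the benchmark.

I cannot predict the outcome, as evidence for this behavior is limited. If the ends prove sensitive, move your sites outside the intact enhancer and retest.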